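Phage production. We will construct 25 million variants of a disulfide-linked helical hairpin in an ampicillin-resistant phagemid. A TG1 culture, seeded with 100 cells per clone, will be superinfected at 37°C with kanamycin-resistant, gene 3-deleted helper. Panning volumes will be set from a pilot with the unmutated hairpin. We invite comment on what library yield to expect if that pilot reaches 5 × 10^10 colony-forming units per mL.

Review. Losing clones at inoculation is the customary objection, but hundredfold coverage answers it.

My concern is that a uniform pilot stands in for a varied culture whose members can pass genes to one another. Where such traffic is possible, a burdensome gene need not stay in its original cell, and a pilot lacking that gene cannot reveal the cost.

Here, phagemids encoding harmful hairpins might enter other producers through F pili. Whether or not that is the mechanism, superinfection can leave a library several orders of magnitude below its parent. I would treat the pilot as a best case. A 10,000-fold shortfall would leave less than one particle per clone in each mL.

Please titer a small superinfection of the actual library and, unless it yields well, produce in an F-negative host. Transform DH5alpha with helper DNA, make it electrocompetent, and introduce the plasmid pool purified from TG1, budgeting for 75 million transformants. Overnight growth at 32°C with both antibiotics should give 10^10 to 10^11 units per mL. Use TG1 to titer and to recover each round's output, then return the purified DNA to the helper-carrying cells.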